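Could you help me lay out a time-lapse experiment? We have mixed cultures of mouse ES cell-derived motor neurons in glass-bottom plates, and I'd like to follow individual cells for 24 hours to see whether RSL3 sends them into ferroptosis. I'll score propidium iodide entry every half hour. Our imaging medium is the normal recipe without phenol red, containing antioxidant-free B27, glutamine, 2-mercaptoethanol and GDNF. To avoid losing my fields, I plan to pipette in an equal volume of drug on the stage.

Change the medium before you choose your fields. The 2-mercaptoethanol (BME) in your recipe protects these cultures from RSL3, even with that B27, so a movie of healthy neurons would not show that they are inherently resistant. Adding BME-free drug on the stage would still leave half of it behind. Reports from different labs disagree on this effect, so film both conditions together.

1. Make imaging medium with and without BME, and use sister wells from one differentiation.
2. In each medium, prepare twofold RSL3 dilutions starting at 2 µM and ending below 1 nM. You need the low end, since sensitivity without BME is on the order of 10 nM.
3. Give each medium vehicle wells, cell-free background wells and RSL3 wells with 1 µM ferrostatin-1.
4. Gently replace the entire volume, note the time, and then set your positions.

Watch the BME-free vehicle wells, and report any damage there along with both dose curves. If cells die equally in the two media, stay with your recipe. If BME holds death back and ferrostatin-1 blocks the death seen without it, record your remaining movies without BME.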